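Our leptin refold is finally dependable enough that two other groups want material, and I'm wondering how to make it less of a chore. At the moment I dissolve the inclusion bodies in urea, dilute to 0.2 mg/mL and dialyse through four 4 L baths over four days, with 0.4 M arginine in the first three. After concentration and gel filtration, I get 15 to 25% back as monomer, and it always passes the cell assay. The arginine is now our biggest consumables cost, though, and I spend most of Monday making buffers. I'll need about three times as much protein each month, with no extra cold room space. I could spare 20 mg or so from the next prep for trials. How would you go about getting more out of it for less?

I'd first take the arginine out of the baths. You use roughly a kilogram per run, nearly all of it outside the bag. Instead, drip the urea stock into a small volume of 0.4 M arginine buffer, leave it overnight, then dialyse against two or three plain baths. A 500 mL refold needs only about 40 g.

To triple output in the same space, add the protein in pulses of 0.2 mg/mL a few hours apart, so each portion can fold before the next arrives. Keep the stock concentrated enough that final urea stays around 1 M or below.

Split your 20 mg four ways: your current method, dilution to 0.2 mg/mL, three pulses to 0.6 mg/mL, and your current dialysis without arginine, in case you don't need it. Keep pH and redox conditions unchanged. Match the measured pH of your current bath: untitrated arginine free base takes it to 10 or above, which may itself limit aggregation, and in that case the arginine-free trial needs carbonate buffer at that pH. Compare monomer after concentration and gel filtration, then confirm the winner in the cell assay before sharing it. If a non-reducing gel shows disulfide-linked dimers, try 2 mM cysteine with 0.2 mM cystine next, since leptin has one disulfide to form.

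If only gradual dialysis works, keep arginine in the first bath alone and try more bags per bath. Either way, make the plain buffer as a 10x stock once a month, which should give you most of Monday back.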